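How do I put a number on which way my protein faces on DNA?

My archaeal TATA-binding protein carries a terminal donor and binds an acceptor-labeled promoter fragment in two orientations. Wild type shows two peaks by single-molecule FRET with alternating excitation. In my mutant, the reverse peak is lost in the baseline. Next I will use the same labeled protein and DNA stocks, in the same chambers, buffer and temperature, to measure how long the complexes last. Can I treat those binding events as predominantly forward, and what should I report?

Yes, provided the usual fit bears out what you see. The time to distrust a lost peak is when you carry the conclusion over to unlabeled molecules. A dye can disfavor one orientation and make a modest mutation look like a full block. Your lifetime measurements use the same labeled stocks under the same conditions, so the histogram already describes the complexes you care about. You don't need a dye-free comparison for this purpose.

1. Select spots containing one donor and one active acceptor. Use direct acceptor excitation to remove bleached or blinking stretches, which could pass for a low-FRET state.

2. Subtract background and correct for donor leakage, direct excitation of the acceptor, and unequal detection and brightness. With corrected intensities, calculate E = A/(A + γD), where A is acceptor signal, D is donor signal and γ is the relative detection factor.

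3. Build a histogram with one mean value per binding event, splitting any event that switches state. This gives shares of events. Pooling all frames instead gives shares of bound time, so say which you used.

4. Fit wild type with two components. Use their positions and widths to guide the mutant fit, after checking that the surviving peak has not moved appreciably.

5. Divide the reverse component's area by the total area. Bootstrap over molecules for a confidence interval, and give an upper limit if the reverse component is indistinguishable from zero. State the frame time, since briefer events can be missed.

6. Collect your dwell times, fit their survival curve, and correct for photobleaching as usual. Keep the FRET value for each event so that you can set aside any rare reverse ones.

Report the forward fraction, the limit on reverse binding and the lifetime as properties of this labeled mutant complex, with the dye positions and conditions.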